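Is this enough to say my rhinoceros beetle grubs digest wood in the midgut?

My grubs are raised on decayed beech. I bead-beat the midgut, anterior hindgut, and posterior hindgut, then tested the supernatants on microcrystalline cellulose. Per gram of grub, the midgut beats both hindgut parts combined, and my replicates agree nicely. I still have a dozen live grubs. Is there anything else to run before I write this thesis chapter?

Best answer: Yes, find out how much of that cellulase is in with the beech. The midgut wall lies outside the peritrophic membrane, where its enzymes probably cannot reach particles, yet it can hold something like four fifths of the segment's activity. Hindgut activity is mostly in the contents. Bead-beating everything together can therefore pick the wrong winner very reproducibly.

Weigh fresh grubs and cut each compartment lengthwise, membrane included, in cold buffer matched to its luminal pH. Wash the contents into one tube without scraping, and place the wall in a second. Now bead-beat and centrifuge. Extract the pellets with mild detergent too, because particles may carry around half the anterior hindgut's luminal activity.

Run every extract at its regional pH with blanks, and calculate rate × (extract volume/assayed volume)/body mass. Add supernatant and pellet values, then set midgut contents against both hindgut contents combined. Show individual compartments and walls as well.

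Don't assume the order will flip, since support for that is limited. Also, write "digestive capacity," because actual digestion depends on retention time too.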